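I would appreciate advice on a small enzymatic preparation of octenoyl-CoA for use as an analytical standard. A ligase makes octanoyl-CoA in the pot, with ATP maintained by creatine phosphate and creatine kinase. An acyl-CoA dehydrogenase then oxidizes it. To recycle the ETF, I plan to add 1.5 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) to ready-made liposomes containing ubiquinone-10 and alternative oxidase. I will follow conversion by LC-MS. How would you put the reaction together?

Assemble it as you propose. The usual concern with adding this much ETF:QO to finished liposomes is loss of gradient-driven ATP synthesis, probably through proton leak. Vesicles used for that purpose should receive the enzyme before detergent removal. Your ATP comes from creatine phosphate, however, and alternative oxidase turns over without pumping protons. No part of your preparation depends on a tight membrane.

First, mix ETF:QO with the liposomes and leave them for a few minutes to associate. Next, add ETF and dehydrogenase at a starting level of roughly 4 µM apiece. Add the ligase, CoA, magnesium, ATP and the regeneration components, then start with octanoate. Shake gently with plenty of headspace, since every two molecules of product require one molecule of oxygen.

Run a small pilot beside a reaction lacking ETF:QO to see how much conversion depends on the recycling chain. Follow both CoA esters, and harvest when octenoyl-CoA stops rising. If octanoyl-CoA accumulates, check aeration and dehydrogenase activity. If neither ester appears, check the ligase.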